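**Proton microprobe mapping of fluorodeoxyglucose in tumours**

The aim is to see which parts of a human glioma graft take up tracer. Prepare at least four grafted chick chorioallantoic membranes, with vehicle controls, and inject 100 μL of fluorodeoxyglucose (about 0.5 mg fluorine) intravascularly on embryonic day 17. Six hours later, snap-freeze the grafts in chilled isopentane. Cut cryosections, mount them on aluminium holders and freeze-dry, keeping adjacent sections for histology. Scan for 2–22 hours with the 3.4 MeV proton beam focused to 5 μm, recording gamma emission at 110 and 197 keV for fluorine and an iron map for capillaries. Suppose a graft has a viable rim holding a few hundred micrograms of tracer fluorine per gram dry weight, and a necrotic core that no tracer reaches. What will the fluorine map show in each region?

Protons scattering inelastically from fluorine-19 excite its nucleus, which emits gamma rays at 110 and 197 keV. The yield follows the amount of fluorine under the beam, whatever its chemical form. Viable cells take up fluorodeoxyglucose and trap it by phosphorylation, and snap-freezing and freeze-drying keep it in place.

Any other fluorine would be counted too, but it would have to approach hundreds of micrograms per gram to confuse this map. Soft tissue naturally holds roughly a few micrograms per gram dry weight at most. Side reactions in tissue contribute very little at these energies, and aluminium's main lines lie elsewhere. Stray contamination would not follow the rim's outline, and the vehicle controls share the same handling and background.

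The map will therefore show a clear fluorine band over the viable rim, at a few hundred micrograms per gram, although individual pixels may be grainy in short scans. The necrotic core will lie at or near background, like the vehicle controls, with the boundary matching the adjacent histology.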